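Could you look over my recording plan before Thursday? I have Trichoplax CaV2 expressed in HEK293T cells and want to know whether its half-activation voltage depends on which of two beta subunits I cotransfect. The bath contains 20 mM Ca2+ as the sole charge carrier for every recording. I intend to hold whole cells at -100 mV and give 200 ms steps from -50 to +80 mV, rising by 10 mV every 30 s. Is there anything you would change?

Your protocol can run as written. The special concern with this channel arises in Ba2+, where its current shrinks from pulse to pulse despite rests as long as 60 s and needs a 50 ms prepulse to -200 mV before each step. You are recording entirely in Ca2+, in which its currents are stable at your interval, so that prepulse would only strain your seals.

1. Let the current settle after break-in, compensate series resistance and note the leak.
2. Run your ascending series. Keep the 30 s spacing unless repeated responses stay constant at a shorter one, because ordinary recovery from inactivation is slow.
3. Give a step to +10 mV before and after the series as a routine check on the cell.
4. Convert each leak-subtracted peak to conductance with G = I/(V - Vrev), where Vrev is the apparent reversal potential.
5. Fit a Boltzmann function for each cell and compare midpoints between the subunit groups, which you should record on the same days.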